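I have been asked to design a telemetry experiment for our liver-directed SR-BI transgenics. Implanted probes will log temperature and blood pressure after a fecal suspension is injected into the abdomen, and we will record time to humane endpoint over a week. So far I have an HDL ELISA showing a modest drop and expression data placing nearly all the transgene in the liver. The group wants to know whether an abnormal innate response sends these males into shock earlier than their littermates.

The probes cannot tell me whether shock reflects immunity or inadequate corticosterone. Mouse adrenals rely on HDL cholesterol, and extra liver SR-BI can leave them nearly empty at rest, however little transgene they express. My ELISA cannot settle this. I will cross-check it enzymatically on the same samples, with sex-matched controls, but I still need the glands.

1. I will stain adrenal cryosections with Oil Red O at baseline and 24 hours into sepsis, using about five mice per group. Sections may be almost blank, so every batch needs a counterstain and wild-type tissue. My measure is 100 times droplet area divided by cortical area.

2. I will compare corticosterone during sepsis in about eight mice per genotype. It can rise from baseline and still fall short, while partial lipid loss need not impair it.

3. I will randomize both genotypes to steroids or vehicle, which is the essential design choice. Fifteen to twenty mice per arm may reveal a large rescue, but testing an interaction takes more.

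4. At induction, I will inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Half doses follow daily for four more days. An additional glucocorticoid-only arm will show whether that suffices.

5. I will assess survival and telemetry against each genotype's own vehicle group. Steroids can harm normal littermates, so overlapping treated curves could fool me. Benefit in transgenics suggests an adrenal contribution, provided the lipid and hormone results agree, since steroids also dampen inflammation directly. Without benefit, I will pursue other mechanisms.

Support for this approach is narrow, resting on males with early, antibiotic-treated surgical sepsis, and cholesterol diversion is inferred. These checks will tell me whether it holds for our line and model.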